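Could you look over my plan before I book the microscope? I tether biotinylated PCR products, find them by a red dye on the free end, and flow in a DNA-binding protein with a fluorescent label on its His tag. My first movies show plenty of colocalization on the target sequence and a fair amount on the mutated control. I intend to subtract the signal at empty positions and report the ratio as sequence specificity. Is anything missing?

That ratio could understate the specificity. A mapping dye can attract the protein's label, adding false events to both templates that empty positions never register. If the true fractions were 40% and 5%, an independent artifact on a fifth of the molecules would make them read 52% and 24%. Bleaching leaves a product that might still stick, so remove the dye physically.

1. Reorder the labeled primer with a restriction site about six bases from its 5′ end. The enzyme must cut each template once and spare the binding region.
2. Map both templates in one field by sequential loading, with fiducial beads and minimal bleaching.
3. Digest on the stationary stage with the lasers off, using conditions piloted against a no-enzyme control.
4. Rinse, reimage, correct drift, and discard positions that remain red.
5. Start recording, inject protein, and score at the stored positions.

In a spare chamber, stain the digested DNA to verify that it stays tethered. The attraction has been reported only qualitatively, for Atto633 with Atto565-Tris-NTA, so test your own pair. If cutting makes no difference to control DNA with either labeled protein or free label, you can skip it.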